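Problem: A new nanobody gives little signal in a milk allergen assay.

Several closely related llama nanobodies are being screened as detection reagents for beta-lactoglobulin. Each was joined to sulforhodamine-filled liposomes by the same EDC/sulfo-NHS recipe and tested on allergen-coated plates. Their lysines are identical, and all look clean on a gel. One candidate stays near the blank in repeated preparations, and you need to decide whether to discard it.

Keep the candidate until you have compared the panel through one defined attachment site. A few substitutions can silence a functional protein after random coupling without touching any lysine. Probably less protein attaches, or its binding face becomes hidden. Adding more protein may not help.

1. Put the same Avi-tag on every nanobody, including the reference, at a terminus away from the binding loops.
2. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove free biotin thoroughly.
3. Boil and cool a gel sample, add threefold excess neutravidin, and confirm a nearly complete shift by SDS-PAGE.
4. Couple neutravidin to a single liposome batch, purify it, and preincubate a portion with each nanobody.
5. Titrate from about 1–4 nM protein at 1 µM total lipid. Too much can depress the signal, so compare at equal molar loading at or below the peak.
6. Run every candidate on blocker-only wells too, because substitutions can alter stickiness.

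If retagging is impossible, try two to five equivalents of NHS-biotin. This is still random, signals tend to be weak, and a large excess can abolish binding. Confirm any differences with uncoupled protein.

To investigate the original conjugates, compare size and zeta potential before and after coupling, measure bound protein, and test capture with a polyclonal antibody against the nanobodies. Weak capture suggests low loading. Good capture without allergen binding could mean either misorientation or real loss. The tagged assay, or SPR or BLI with free nanobody, separates these possibilities. Until then, record only that the conjugate showed no detectable binding.

Evidence for this artifact is limited to one protein family, and its mechanism and frequency are unsettled. Direct coupling remains fine for a single validated reagent. Even oriented liposomes measure avidity rather than affinity.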